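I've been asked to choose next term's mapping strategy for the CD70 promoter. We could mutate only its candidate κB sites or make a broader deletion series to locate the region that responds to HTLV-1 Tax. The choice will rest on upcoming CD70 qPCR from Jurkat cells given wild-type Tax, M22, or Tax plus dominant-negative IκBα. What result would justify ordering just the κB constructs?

The tempting rule is to order them if CD70 induction disappears in both test arms. That could waste the term. Tax depends on NF-κB activity for its stability in Jurkat cells, so both arms leave less Tax protein, even when its message is close to normal. ACHP shares the problem. A promoter that responds through some other factor could give me the same pattern.

Published findings vary across labs, so I want our own Tax blots before spending anything. They should come from the qPCR harvests of three separate transfections, with linear signals, loading controls, and confirmed blockade and viability. If Tax is easily seen and unchanged, I can keep the simple rule.

If it is lower, I'll try comparing at equal protein, which makes sense although it has yet to be shown to work. I'll reduce wild-type plasmid in unblocked cells, balance the DNA, check that Tax-positive fractions are comparable, and graph CD70 induction against measured Tax.

If matched wild-type Tax induces well and the test arms fall far short, I'll order the κB mutants. If they track the curve, or matched Tax hardly induces CD70, I'll order the deletion series.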